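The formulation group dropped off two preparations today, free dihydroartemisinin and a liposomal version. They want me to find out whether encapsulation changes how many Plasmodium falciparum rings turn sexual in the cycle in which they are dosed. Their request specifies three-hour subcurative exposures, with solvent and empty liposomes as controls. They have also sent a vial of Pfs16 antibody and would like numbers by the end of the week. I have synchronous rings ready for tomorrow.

A parasite can display an early gametocyte protein without going on to become a gametocyte. That matters here because rings given dihydroartemisinin can show more Pfs16 positivity in that cycle while gametocyte counts stay flat. Empty liposomes won't expose this, since they contain no drug. Little evidence exists on its size, and I can't assume that both preparations share it equally.

So the answer has to wait for recognisable cells. Tomorrow is day 0, when I dose, wash and add N-acetylglucosamine to halt asexual expansion. On day 1, I take a separate parasitaemia for all four arms. On day 4, I read Giemsa films for elongated or D-shaped gametocytes and skip anything ambiguously round. My rate is 100 × gametocytaemia on day 4 / parasitaemia on day 1, and I'll send the raw gametocytaemia with it.

One preparation might kill or slow more parasites, so I want unblocked survival cultures and later films too. A gexp02 reporter line, if I can borrow one, would help distinguish conversion from subsequent death. Antibody results from the same cultures get their own column, with any unsupported increase labelled unconfirmed.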